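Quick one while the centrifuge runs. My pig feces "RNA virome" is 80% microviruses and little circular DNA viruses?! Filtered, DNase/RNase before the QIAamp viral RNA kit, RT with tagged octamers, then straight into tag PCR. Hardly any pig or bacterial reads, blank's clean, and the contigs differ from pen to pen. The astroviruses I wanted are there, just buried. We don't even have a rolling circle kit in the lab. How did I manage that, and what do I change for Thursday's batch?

Almost certainly, you reverse transcribed viral DNA. Capsids protect it from your nucleases, the QIAamp kit recovers DNA as well as RNA, and RT happily copies single-stranded DNA from random primers. Leftover octamers carried into the PCR probably supply the second tag. Microviruses and small circular viruses are abundant in pig feces, and this route can leave them as dominant as a rolling circle kit would. That varies between labs, so run the check below. The clean blank and pen differences suggest they're real residents, though 80% may overstate their share.

On Thursday, add a second DNase step after extraction. Use about 2 U of TURBO DNase per 50 µl for 30 minutes at 37°C, then remove it with the inactivation reagent or an RNA cleanup column. Avoid heating it in magnesium buffer, which fragments RNA. Don't substitute a double-strand-specific DNase, which would spare these genomes. Keep your first digest, and save some untreated eluate for the DNA virome.

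Your PCR already works without separate second-strand synthesis, and adding it won't remove the microviruses. Expect a fainter smear after DNase, and add cycles only if you need them. If yield stays poor, a second-strand step may help. After RT, with the tagged octamers still present, heat to 95°C for 2 minutes, chill, add 5 U of Klenow exo-minus, and give it an hour at 37°C and 20 minutes at 75°C.

To check beforehand, split two old extracts and treat half of each with DNase. Run qPCR for an abundant microvirus contig and RT-qPCR for astrovirus. The microvirus should come up at least five cycles later while astrovirus barely moves. A no-RT tag PCR could mislead you, since RT itself can copy the DNA.

If the microvirus persists, repeat the digest on cleaned-up eluate, as DNase is slower on single-stranded DNA. If astrovirus is still scarce with the DNA gone, sequence deeper or design tiled amplicons from your existing contigs.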